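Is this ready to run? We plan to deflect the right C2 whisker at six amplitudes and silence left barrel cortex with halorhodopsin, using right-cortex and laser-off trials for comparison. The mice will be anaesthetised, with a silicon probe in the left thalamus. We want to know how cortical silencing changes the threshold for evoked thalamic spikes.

Using one hemisphere as the other's control made me pause, because an intervention with two effects gets both credited to the intended one. In detection tasks, silencing one side can shift the animal's answers, toward "no" when opposite the stimulus and toward "yes" on the same side, probably by unbalancing competing circuits. Labs' results are mixed, so anyone collecting such reports should check by silencing each side and both together.

That bias needs an animal that is choosing an answer, however. Yours are anaesthetised, and your threshold comes from spike counts, so there is no report to distort. You don't need a bilateral condition for this question. Run it as planned.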